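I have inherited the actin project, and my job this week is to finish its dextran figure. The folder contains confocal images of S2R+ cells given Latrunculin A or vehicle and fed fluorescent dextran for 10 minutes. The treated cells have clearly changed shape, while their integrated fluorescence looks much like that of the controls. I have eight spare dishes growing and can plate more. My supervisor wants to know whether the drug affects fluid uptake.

First I need to cut the pulse to 1 minute, using 2 mg/mL dextran to keep enough signal. Ten minutes gives me entry minus exit, since S2R+ cells shed roughly 40% of their load in five. Latrunculin inhibits both, so entry could be more than halved with these images looking normal.

I also need efflux on its own. I will preload untreated cells for two hours, wash, add dextran-free medium with drug or vehicle, and follow the fraction remaining, especially during minutes zero to five. Until then, I cannot write "no effect."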